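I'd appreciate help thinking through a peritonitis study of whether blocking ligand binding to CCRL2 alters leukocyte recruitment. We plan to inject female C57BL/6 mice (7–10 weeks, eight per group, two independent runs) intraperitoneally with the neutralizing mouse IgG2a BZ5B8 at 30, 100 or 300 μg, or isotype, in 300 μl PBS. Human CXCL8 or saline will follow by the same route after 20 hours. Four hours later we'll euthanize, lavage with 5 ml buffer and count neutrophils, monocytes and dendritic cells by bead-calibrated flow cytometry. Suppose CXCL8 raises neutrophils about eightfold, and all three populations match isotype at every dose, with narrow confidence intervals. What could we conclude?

I first want to know whether the antibody could run out. At 150 kDa, 30 to 300 µg is 0.2 to 2 nmol. Spread through a few millilitres, that gives roughly 50 to 1,000 nM, against chemerin at roughly a few to ten nanomolar. Mouse IgG2a persists for days, so little should be cleared in 24 hours. Even a generous sink of 100 million cells with 100,000 receptors each would take only about 0.02 nmol. For the top dose to fail, this neutralizing antibody would have to be remarkably weak. A flat dose response is therefore compatible with saturation throughout, although occupancy hasn't been measured.

Next I compare recruitment rates with the four-hour window. Neutrophils arrive within hours, and an eightfold rise gives ample room to detect a reduction. Monocytes and dendritic cells generally accumulate later and respond poorly to CXCL8 directly. Unless they rose above saline, their matching counts show only that the antibody left their numbers unchanged.

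I also ask how much this stimulus depends on the blocked interaction. Injected CXCL8 acts directly through neutrophil CXCR2, whereas CCRL2 presents chemerin to CMKLR1-bearing cells. A role in slower, chemerin-dependent inflammation could go unseen, as could any ligand-independent influence of CCRL2 on CXCR2. That limits the scope without undermining the comparison.

I would conclude that, at doses very likely to block ligand binding, BZ5B8 does not appreciably alter CXCL8-driven peritoneal neutrophil recruitment at four hours in these mice, within the confidence limits, and does not change monocyte or dendritic cell numbers then. That is an informative negative, suggesting that ligand binding to CCRL2 is dispensable for this response. It does not show that the receptor itself is dispensable, or that blockade would do nothing in other forms of peritonitis.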